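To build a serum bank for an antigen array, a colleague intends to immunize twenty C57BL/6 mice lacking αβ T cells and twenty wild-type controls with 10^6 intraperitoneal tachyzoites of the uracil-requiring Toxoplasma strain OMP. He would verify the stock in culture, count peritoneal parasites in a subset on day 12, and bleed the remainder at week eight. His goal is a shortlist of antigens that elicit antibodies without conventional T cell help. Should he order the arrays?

Checking the stock and confirming low parasite counts is the customary way to clear such a plan, but both checks can pass in mice that will die. This dose of OMP kills animals lacking αβ T cells despite few free peritoneal parasites on day 12, probably through inflammation. He cannot count on any week-eight knockout sera.

He should select another dose or strain and try it in about four knockouts and four wild-type mice. They need daily checks, humane endpoints and observation beyond day 21, preferably through the planned bleed. Any that sicken should have their peritoneal parasites counted, washed and recultured on fibroblasts for three days with and without 300 µM uracil.

Growth in the unsupplemented wells calls for replacing the stock. Sick mice or rising counts with parasites that still need uracil call for another change of strain or dose and a fresh pilot. Once a regimen carries the knockouts to week eight in good health, he should immunize the full cohort and order the arrays.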